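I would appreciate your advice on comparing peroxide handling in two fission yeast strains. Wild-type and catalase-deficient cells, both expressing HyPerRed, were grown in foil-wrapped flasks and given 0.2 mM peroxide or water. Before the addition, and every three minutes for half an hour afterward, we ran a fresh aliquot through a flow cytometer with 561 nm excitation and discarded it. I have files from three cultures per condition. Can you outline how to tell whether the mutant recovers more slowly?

You can use ordinary fold changes. HyPerRed traces become misleading when the same cells spend minutes under blue light, because accumulating bleaching can pull fluorescence down while peroxide rises. That situation calls for division by a matched, insensitive C199S probe. Your cultures stayed in foil, and each measured cell crossed the laser once, for microseconds, so bleaching cannot build up between time points.

1. Apply consistent gates for intact single cells, and take the median red fluorescence of each sample.

2. Divide each median by the same culture's value before the addition.

3. Plot the mean and uncertainty across cultures, with the water controls alongside.

4. Compare the strains by the time taken to fall halfway from the peak to baseline, using cultures as replicates. If some never get that far, compare the fraction of the rise remaining at thirty minutes.

Read a rise as sensor oxidation and the later fall as recovery. A longer-lasting elevation in the mutant would support slower peroxide removal, although these values do not give concentrations.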